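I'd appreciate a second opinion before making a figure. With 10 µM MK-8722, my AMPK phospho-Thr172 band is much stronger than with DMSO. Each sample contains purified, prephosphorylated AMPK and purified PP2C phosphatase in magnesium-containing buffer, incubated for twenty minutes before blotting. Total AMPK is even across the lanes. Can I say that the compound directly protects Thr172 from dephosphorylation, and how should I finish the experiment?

Yes, that is the natural reading, and you can keep 10 µM. In living cells, a stronger Thr172 band at this dose would be a warning, because the compound can impair respiration and activate AMPK through increased AMP. There you would seek the lowest dose giving strong substrate phosphorylation. Your tubes contain purified proteins in buffer, with no mitochondria to inhibit, so that indirect route is absent.

Finish it as an ordinary protection assay. Take samples at time zero and at several points through the incubation, keeping DMSO equal in all reactions. Include tubes without phosphatase to define the starting signal and show that it is stable. Quantify phospho-Thr172 relative to total AMPK within the linear range of detection, then plot the fraction remaining against time for independent repeats.

As usual, check the compound against PP2C acting on an unrelated substrate, to exclude inhibition of the phosphatase itself. If that activity is unaffected and Thr172 loses its phosphate more slowly with drug, report direct protection at the concentration you used.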